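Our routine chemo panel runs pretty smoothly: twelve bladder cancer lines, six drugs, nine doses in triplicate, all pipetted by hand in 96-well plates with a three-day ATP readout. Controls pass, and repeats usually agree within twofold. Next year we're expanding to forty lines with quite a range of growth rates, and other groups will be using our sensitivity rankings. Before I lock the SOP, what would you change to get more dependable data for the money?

The best investment is correcting for growth rate, because three-day IC50s tend to make slow lines look resistant.

1. Read an untreated plate at dosing and calculate growth rate inhibition (GR) metrics. Rank by area over the GR curve.
2. Set each line's seeding density for exponential growth, extending slow lines to allow about two doublings.
3. For any slow-acting drug, such as carboplatin, three days can hide resistance, probably because doomed cells still count. Try five days alongside in several lines, and switch if their GR curves separate only then.
4. Use duplicate wells on three independent days, since runs usually vary more than wells.
5. Include two reference lines in every batch, and bank cells checked by STR and for mycoplasma.
6. Publish confidence intervals or tiers, as twofold differences are within your noise, and state exposure times.

Pilot this on your fastest and slowest lines, checking ATP against cell counts because arrested cells can enlarge. Moving to 384 wells saves reagent, but only do it with a dispenser.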